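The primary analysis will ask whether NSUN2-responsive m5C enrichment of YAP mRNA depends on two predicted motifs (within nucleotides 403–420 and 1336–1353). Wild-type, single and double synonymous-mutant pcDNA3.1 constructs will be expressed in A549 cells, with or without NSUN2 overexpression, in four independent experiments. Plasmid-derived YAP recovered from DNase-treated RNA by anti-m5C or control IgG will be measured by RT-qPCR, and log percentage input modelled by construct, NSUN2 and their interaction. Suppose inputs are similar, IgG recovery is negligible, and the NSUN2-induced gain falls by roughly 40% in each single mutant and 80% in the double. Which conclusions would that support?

Anti-m5C recovery tracks transcript methylation, and the construct-by-NSUN2 interaction tests whether mutation changes the NSUN2-induced gain. Similar inputs and negligible IgG recovery argue against abundance or background explaining the differences. The mutations could weaken NSUN2 binding instead of removing acceptor cytosines, but either mechanism makes enrichment depend on the motifs. That distinction would matter only if we were assigning methylated bases.

Provided the interaction intervals exclude zero, we will conclude that both motifs contribute comparably to NSUN2-responsive m5C enrichment of plasmid-derived YAP in A549 cells, that neither fully compensates for the other, and that together they are required for most of the response, roughly 80%.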